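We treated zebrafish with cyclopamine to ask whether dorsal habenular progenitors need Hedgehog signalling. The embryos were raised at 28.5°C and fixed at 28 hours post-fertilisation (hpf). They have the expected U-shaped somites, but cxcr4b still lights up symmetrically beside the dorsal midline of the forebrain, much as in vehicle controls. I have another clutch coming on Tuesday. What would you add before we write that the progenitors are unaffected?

I would add later fixations, because your conclusion could reverse. That symmetric signal comes mostly from the pineal's projection neurons, and embryos without Hedgehog signalling can keep it while lacking habenular progenitors. Even your controls will have little habenular expression yet, perhaps a few left-sided cells.

1. Fix half of Tuesday's clutch around 36 hpf for fluorescent cxcr4b, HuC/D and nuclear staining. This is your main test.
2. Image dorsally by confocal, locate the pineal by shape and position, and score the two habenulae beside it independently. Essentially every control should be positive.
3. Fix the remainder at 48 hpf for brn3a, counting only habenular signal.
4. Check that retinal cxcr4b, tectal brn3a and pineal HuC/D survive treatment.

These ages are not firmly established, so match developmental stages and fix some embryos later if treatment slows them.

If both markers vanish from the habenulae, report an early progenitor defect without yet assigning a mechanism. If only brn3a drops, suspect a later step. Until then, describe progenitor formation as undetermined.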